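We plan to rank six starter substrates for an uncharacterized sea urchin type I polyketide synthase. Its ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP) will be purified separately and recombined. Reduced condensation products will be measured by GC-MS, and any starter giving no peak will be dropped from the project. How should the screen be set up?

A rushed screen could discard good starters because of the carrier. With separated domains of the duck synthase ApPKS, native ACP is loaded but yields no detectable condensation product, while *E. coli* ACP yields product. If the urchin domains behave alike, even a good starter would score zero.

1. Before screening, run acetyl-CoA, malonyl-CoA and NADPH with each carrier, urchin and *E. coli*. Match their holo (phosphopantetheine-bearing) concentrations, because only that form carries substrate.
2. Confirm ACP loading and starter attachment to KS by mass spectrometry, since either failure also gives a blank. If one fails, first try more active AT, or preload apo-ACP using acyl-CoA and the transferase Sfp.
3. Include KS-free and cerulenin-inhibited reactions to expose background.
4. If only bacterial ACP works, require an active-site cysteine-to-alanine KS mutant to give nothing, which excludes host contaminants.
5. If neither works, check that KR reduces each acetoacetyl-ACP. Then try the intact synthase, because the KS fragment is suspect.
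6. Rank starters only in a productive system, choosing urchin ACP whenever it works.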